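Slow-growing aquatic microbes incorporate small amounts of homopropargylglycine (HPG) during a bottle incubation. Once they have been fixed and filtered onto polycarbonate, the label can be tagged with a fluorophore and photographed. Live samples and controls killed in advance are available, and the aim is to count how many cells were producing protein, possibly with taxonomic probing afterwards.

Click the filters with picolyl azide before embedding them in anything. The reason comes from what a pixel records: light from tagged protein, plus light from retained dye, plus light from the support. Subtracting the average background removes its offset but leaves its noise, so visibility depends on signal divided by that noise.

Slow growth keeps the numerator small. Picolyl azide enlarges it by holding copper at the reaction site, whereas ordinary azide leaves about half the detectable cells unseen. The denominator grows with background, which early agarose roughly doubles and transfer to glass cuts to around a third.

Accordingly, give each bare wedge 300 µl of fresh copper mixture with 5–10 µM fluorescent picolyl azide for 30 minutes in darkness. Wash three times and dry. Embed and hybridise afterwards if required. Dry the wedge cell-side down on 3% gelatine-coated glass, then peel. At one long, unsaturated exposure, score at least 800 DAPI cells, keeping killed-control positives under 2%.

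Supporting evidence is sparse, so test cell and signal retention on spare wedges, especially when adding CARD-FISH.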